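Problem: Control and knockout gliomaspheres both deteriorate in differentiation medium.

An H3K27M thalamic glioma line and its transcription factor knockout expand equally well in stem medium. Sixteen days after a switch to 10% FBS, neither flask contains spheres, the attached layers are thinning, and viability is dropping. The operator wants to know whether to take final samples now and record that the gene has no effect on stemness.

Likely cause: This is the expected die-off. Controls may regrow spheres only after two to three weeks of increased death, so stopping now can conceal a large effect.

Action: Keep both cultures in serum until at least weeks four to five, without passaging. Changing half the medium twice weekly is a sensible starting schedule. Return floating cells at each feed, and image weekly.

Count the re-emerged floating spheres in ten random fields. Multiply the average by the ratio of flask area to field area, and obtain three independent experiments. Start repeats with one million serum-naive cells per T25, as small wells may hold too few resistant cells.

For expression, continue to week 10 and collect spheres and adherent cells in different tubes. Measure the target protein, OLIG1 and FN1. Attached controls can silence the target, so a pooled or monolayer-only sample may look like the knockout.

If nothing regrows: Experience is limited to a few lines, and some never form spheres again. Controls that remain flat after a few months make the readout uninformative.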